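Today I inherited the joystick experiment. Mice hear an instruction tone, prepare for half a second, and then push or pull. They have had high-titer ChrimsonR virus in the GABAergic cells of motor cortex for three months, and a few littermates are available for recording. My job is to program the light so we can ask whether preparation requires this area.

My instinct is to pack pulses closely because GABA-A currents fade quickly. But the network can stay silent much longer, so fast trains could impair the movement and masquerade as a preparation deficit. I'll begin with 10 Hz, 2 ms and 2 mW. Since that recipe is only lightly tested, I'll record awake littermates at 5, 10, 20 and 40 Hz. I want the slowest train that all but stops spiking, with prompt recovery for movement. I won't reuse it blindly elsewhere, as the superior colliculus can require 20 Hz.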